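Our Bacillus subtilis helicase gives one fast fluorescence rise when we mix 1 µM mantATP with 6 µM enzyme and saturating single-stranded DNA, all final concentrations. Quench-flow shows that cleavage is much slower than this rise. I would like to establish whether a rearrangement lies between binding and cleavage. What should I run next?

Measure mantADP binding to the helicase-DNA complex, since dimming from departing product can cancel a rearrangement's rise. Fit kobs = kon[mantADP] + koff, verify koff by an unlabeled ADP chase, and take Kd = koff/kon. Repeat with other labels, such as deac-aminoADP. Choose a rapidly binding, hydrolyzable analog whose product Kd is far below 6 µM, and rerun the experiment. A slow phase matching cleavage could reflect either chemistry or an earlier limiting step. If it persists with ATPγS carrying that label, with hydrolysis verified as negligible, it supports rearrangement first.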